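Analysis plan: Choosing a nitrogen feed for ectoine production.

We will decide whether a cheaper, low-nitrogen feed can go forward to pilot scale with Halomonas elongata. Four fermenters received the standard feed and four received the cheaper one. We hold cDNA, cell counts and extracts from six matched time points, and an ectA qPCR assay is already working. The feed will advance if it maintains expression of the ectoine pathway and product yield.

The decision will use ectA, ectB and ectC separately, because genes sharing an operon can move in different directions under stress. Steady ectA could conceal a drop in either neighbor.

At each time point, we will estimate every gene's log2 fold change as standard-feed ΔCq minus low-nitrogen ΔCq, where ΔCq is target minus mean reference Cq and efficiency is near perfect. We will plot these beside ectoine per cell. The feed advances only if the confidence intervals for all three genes and for ectoine exclude a loss defined beforehand as unacceptable.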